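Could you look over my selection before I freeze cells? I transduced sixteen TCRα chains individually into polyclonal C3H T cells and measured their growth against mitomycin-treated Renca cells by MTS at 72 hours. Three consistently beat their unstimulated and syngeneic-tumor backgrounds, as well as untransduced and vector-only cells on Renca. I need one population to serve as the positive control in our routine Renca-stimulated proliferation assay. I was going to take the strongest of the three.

Go ahead with that choice. Tumor-driven proliferation misleads when it is used to find killers, because some killers scarcely divide against their target. That purpose calls for parallel splenocyte stimulation and a killing test. You need a positive control for Renca-driven proliferation, which is exactly what you measured.

Confirm the differences across independent runs by ANOVA with Tukey's correction, and choose the population with the largest reproducible margin over background. Freeze aliquots, then check that a thawed one still responds under your routine conditions.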